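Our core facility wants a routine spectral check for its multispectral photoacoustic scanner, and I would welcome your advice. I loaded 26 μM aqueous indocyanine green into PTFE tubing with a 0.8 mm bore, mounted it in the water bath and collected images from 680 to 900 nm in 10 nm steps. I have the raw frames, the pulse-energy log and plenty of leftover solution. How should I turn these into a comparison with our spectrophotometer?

What catches my eye is ICG in plain water inside narrow PTFE. Surface-to-volume ratio is 4/diameter, so your tube offers about twelve times as much wall per volume as a 1 cm cuvette. The dye adsorbs to that wall and apparently aggregates. Expect a peak around 800 nm instead of 780, with a relatively stronger short-wavelength band. A direct comparison would blame the scanner, and your energy log cannot correct it.

Repeat the session with controls. Make copper sulfate and nickel sulfate solutions with the same peak absorbance as your dye, taking about 100 mM copper sulfate as an optical density of 1 per centimeter at 810 nm. Measure all three in cuvettes. Then scan them together with a water blank, using identical tubing and similar lighting.

Above all, look at the cross-sections before extracting numbers. A bright ICG rim next to filled sulfate discs indicates dye on the wall. If every absorber has a rim, examine detector bandwidth and reconstruction.

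Outline each full tube, including the wall, because the center alone omits bound dye without reliably excluding its blur. Subtract background to get the mean S(λ), and calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ), with A_copper taken from the cuvette.

Now compare calibrated nickel with its cuvette spectrum. Copper's agreement is automatic and tells you nothing. If nickel agrees and ICG does not, pursue the dye and container without adjusting your wavelengths.

A water flush followed by another scan may expose retained dye. To keep ICG in your routine, test different tubing or a serum-like medium, accepting it only if the image is filled and the curve matches that same solution in a cuvette. These remedies are unproven, and the shift is known only roughly for one concentration and tube type, so never subtract it as a constant.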